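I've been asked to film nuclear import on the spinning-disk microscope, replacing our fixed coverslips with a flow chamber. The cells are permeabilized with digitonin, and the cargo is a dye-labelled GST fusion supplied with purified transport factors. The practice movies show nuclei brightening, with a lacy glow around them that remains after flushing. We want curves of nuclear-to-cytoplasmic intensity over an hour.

That persistent lace suggests cargo bound to leftover cytoplasm, which plain buffer won't clear and which drags my ratios down. I'll perfuse the transport mix with 0.01% Triton X-100, since so little can curb binding without breaching nuclei. It is unproven for dye-labelled cargo, so I'll film unblocked and 1% BSA chambers identically. After the hour, nuclei must keep out cargo-sized dextran and anti-PARP applied without extra detergent, whereas a 0.25% Triton chamber should stain. If they leak, I'll reduce the dose or take the BSA.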